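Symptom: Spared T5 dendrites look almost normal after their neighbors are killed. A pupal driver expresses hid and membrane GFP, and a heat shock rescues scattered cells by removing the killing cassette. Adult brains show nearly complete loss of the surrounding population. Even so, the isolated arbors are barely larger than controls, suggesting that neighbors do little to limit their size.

Possible cause: The neighbors were still present while the dendrites grew. Removal can take days. As a rough guide from limited evidence, expect half their membrane signal to persist two days after driver onset.

Remedy: Compare drivers, including one starting at least 36 hours before growth. At the start, middle and end of growth, measure R = mean GFP / mean neuropil counterstain at matched region and depth. Loss is 1 − mean R(ablated) / mean R(same-stage controls). Repeat the experiment with whichever driver removes most during growth while preserving the layers, even if adult losses are identical.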